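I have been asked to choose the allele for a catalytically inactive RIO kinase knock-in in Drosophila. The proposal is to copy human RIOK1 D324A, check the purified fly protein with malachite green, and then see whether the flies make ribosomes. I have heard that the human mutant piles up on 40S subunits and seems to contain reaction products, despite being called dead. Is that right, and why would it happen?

Yes, it piles up. Overexpressed D324A brings down many more 40S particles than wild type, mostly with mature rRNA, and on those its active-site density fits ADP and a phospho-aspartate. The likeliest reading is that it cleaves ATP and gets stuck by holding the products, though the chemistry could be very slow and changed contacts with the subunit could account for the sticking. Those matured particles cannot tell me what it holds before the rRNA is cut.

The fly protein might behave similarly, and malachite green could miss it. One turnover with little phosphate set free would look like nothing, yet might be enough for one ribosome. I need the following work.

1. I will purify wild type, the proposed mutant and a version unable to bind ATP, which will show the background from contaminating enzymes.
2. I will mix each in excess with alpha-labelled ATP, with and without fly particles, and sample both early and late.
3. I will denature every sample before separating nucleotides by thin-layer chromatography. This matters most, because bound ADP must enter the count. I will calculate ADP/(ADP + ATP) and measure free phosphate alongside.
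4. If the mutant beats the background, I will regard it as able to split ATP. I will then try stalled wild-type and mutant particles with buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP. Depleting RPS26 enriches uncleaved rRNA in human particles, so I will see whether it does so in fly cells.
5. I will score mature/(mature + precursor) rRNA, taking stimulation by AMP-PNP as evidence against a need for hydrolysis. Factor release will need its own measurement.

To call catalysis dispensable, I need ADP above background from wild type alone, plus rescue at native levels with no endogenous enzyme. I will hold the embryo injections until the ADP time course is in.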